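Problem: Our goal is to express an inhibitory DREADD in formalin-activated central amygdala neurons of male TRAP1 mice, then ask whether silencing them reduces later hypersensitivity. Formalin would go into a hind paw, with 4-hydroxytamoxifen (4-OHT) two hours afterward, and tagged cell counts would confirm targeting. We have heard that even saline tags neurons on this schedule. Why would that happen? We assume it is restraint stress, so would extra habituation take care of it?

What happens: Saline in the hind paw does raise central amygdala labeling in these mice at a two-hour delay. With a five-hour delay it leaves labeling near baseline, whereas formalin still labels far more cells than that.

Why: The cause is unsettled. Handling and needle puncture may be responsible, but so may mild pain from fluid in the paw. Habituation is reasonable, but you cannot count on it to remove the effect. Formalin labeling probably lasts because the amygdala remains active while sensitization develops.

What is at stake: Recombination is permanent. Early dosing risks putting the DREADD into neurons that respond to any injection, and the ligand would later silence those too. A change in hypersensitivity would then be hard to attribute to the formalin response, and no subtraction of cell counts could repair that.

What to do: Give 4-OHT five hours after formalin, for example at 14:00 after a 9:00 injection. Tag a saline group at that same delay, and take both groups through silencing and behavioral testing, with mice as the replicates.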